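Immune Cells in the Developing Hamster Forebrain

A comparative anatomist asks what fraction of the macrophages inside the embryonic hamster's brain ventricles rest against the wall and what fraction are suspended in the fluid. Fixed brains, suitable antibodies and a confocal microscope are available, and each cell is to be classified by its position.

Cryosection processing can dislodge adherent macrophages, so that they vanish or appear suspended. Their positions must be secured before staining. Embed the brain, ventricles intact, in agarose and slice it at about 500 µm with a vibratome. **Promptly cover each slice with more agarose**, because cutting leaves the cells exposed. Set the gel beneath a temporary coverslip, stain through it, and classify cells in evenly labeled planes away from the cut faces. Validation is slight and confined to mice, so check for clumps, denuded stretches and cells on the glass.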